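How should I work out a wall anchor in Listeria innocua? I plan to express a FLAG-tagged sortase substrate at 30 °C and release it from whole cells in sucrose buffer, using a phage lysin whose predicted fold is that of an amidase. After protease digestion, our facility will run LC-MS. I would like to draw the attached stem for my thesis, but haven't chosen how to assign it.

Best answer: Your candidates are built from the same few parts, so different structures can have the same total size. When that happens, whichever one you predicted absorbs the evidence for the others. Plasmid counters meet this on pulsed-field gels, where a circle opened by nuclease can run with a linear plasmid, and two molecules are reported as one.

Your stem has alanine at both positions 1 and 4, so positions 1–3 and 2–4 weigh the same. An amidase-only list would give a perfect match even if you drew alanine at the wrong end.

This is a real problem with intact C. difficile and the presumed amidase CD27L, where anchors can begin at D-Glu and a lone alanine is most likely last. Whether the lysin or the cells' hydrolases do it is unresolved, so for your system it is only a reason to check.

Build your list with and without position 1 (71.037 Da), allowing for any amidation, and request MS/MS. An unamidated trimmed stem should lose 129.043 Da while keeping alanine, and show a C-terminal alanine loss of 89.048 Da. An untrimmed tripeptide should lose 71.037 and 200.080 Da. Draw the order once several fragments agree.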